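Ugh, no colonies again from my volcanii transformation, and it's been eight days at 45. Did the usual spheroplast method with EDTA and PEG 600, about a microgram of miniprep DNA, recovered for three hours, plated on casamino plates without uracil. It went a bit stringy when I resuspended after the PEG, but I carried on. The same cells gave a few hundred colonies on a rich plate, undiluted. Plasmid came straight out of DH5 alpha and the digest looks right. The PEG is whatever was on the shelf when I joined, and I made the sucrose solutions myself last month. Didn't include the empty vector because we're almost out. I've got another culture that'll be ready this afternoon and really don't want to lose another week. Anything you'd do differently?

Yes, I'd focus on keeping the spheroplasts alive. Stringiness means lysis, and that rich plate should have been a lawn.

1. Remake the sucrose solutions today, checking salt and pH against the Halohandbook, including magnesium in the dilution and regeneration solutions.
2. Borrow PEG 600 that has worked recently and make the 60% mix fresh. Mix by tilting, keep to the protocol timings, and resuspend gently with cut tips.
3. Use plasmid from a dam-minus strain if available, because volcanii restricts methylated DNA unless mrr is deleted. DH5 alpha DNA usually works, but less efficiently.
4. Include any proven pyrE2 plasmid as a control, and retransform the empty vector into E. coli to restock.

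If it turns stringy again, note the step and restart with spare culture, replacing that solution.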